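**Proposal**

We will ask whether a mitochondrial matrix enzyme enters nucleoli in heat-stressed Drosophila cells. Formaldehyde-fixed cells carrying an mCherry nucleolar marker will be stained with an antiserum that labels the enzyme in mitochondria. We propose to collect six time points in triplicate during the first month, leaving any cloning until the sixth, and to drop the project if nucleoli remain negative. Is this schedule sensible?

**Review**

Your stopping rule rests on seeing nothing inside a dense assembly. Packing can put a molecule's identifying feature out of reach. Lipid-anchored proteins, once aggregated, can partly fail to enter detergent and so look unanchored, probably because the lipid is buried.

If nucleoli hide your enzyme, all eighteen samples could agree on a false negative. That is only a suspicion in flies, but an antibody to mitochondrial p32 can miss nuclear puncta in chicken cells while staining nucleoplasm and cytoplasmic clumps. Staining your mCherry marker would check entry alone.

Please move the cloning forward. Make a GFP fusion that retains the antiserum's epitopes but lacks the mitochondrial targeting sequence, and include it, with and without heat, in the first experiment. Use the same antiserum and a far-red secondary. Wherever nucleoli are enriched for GFP, they should be enriched for stain too. If they aren't, or the fusion never enters them, negative staining is no reason to stop.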